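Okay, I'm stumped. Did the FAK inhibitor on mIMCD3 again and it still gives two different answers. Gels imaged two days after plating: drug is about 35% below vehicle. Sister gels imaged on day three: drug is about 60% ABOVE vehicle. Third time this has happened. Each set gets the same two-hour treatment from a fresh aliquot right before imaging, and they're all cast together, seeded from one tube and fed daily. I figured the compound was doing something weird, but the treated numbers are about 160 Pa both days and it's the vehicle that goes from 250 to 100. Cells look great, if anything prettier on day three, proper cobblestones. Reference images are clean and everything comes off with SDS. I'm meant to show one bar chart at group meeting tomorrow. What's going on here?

My best bet is that your cells cross from a spreading layer to a closed monolayer between days two and three. Those prettier cobblestones are the clue: epithelial traction can fall steeply between about 80% coverage and full closure. If treated cells sit at an intermediate level in both states, the drug's effect changes sign. Since treatment lasts only two hours, the day-three treated cells presumably started near 100 Pa too, so the increase could be real. FAK inhibition may weaken pulling in spreading cells but disturb junctions or stabilise adhesions in settled ones, though these data don't establish a mechanism or greater contractility.

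Next I'd suspect the analysis. Once cell-free gaps close, drift correction loses its stationary beads, and masks and boundary assumptions can change the answer. Reprocess both days identically, crop the edges, average over cell-covered area only, and check that raw bead displacements show the same pattern. Less likely, the denser cultures exhaust their medium and respond differently to dosing, so fix the interval between feeding and treatment.

Tonight, plot each field's absolute traction against coverage and cell density from your existing images, marked by day and treatment. Keep nearly closed fields separate from closed ones. If closed day-two vehicle fields approach day-three values, that supports confluence as the cause.

To settle it, seed one gel batch at half, usual and double density, aiming for both 80% and closed layers, then test vehicle and drug on both days. Image the same fields before dosing and two hours after, so each is its own baseline. If the reversal comes early in dense cultures and late in sparse ones, it's cell state. If it follows the day regardless, look at time in culture and check the stiffness of gels incubated for two and three days. Stain spare gels for ZO-1 and FAK pY397 to check maturity and inhibition, and include both coverages in future experiments.

For tomorrow, show one chart with four bars in pascals, vehicle and drug on each day, with the three experiments as points and a cell image under each pair. Don't pool the days or normalise to vehicle, which hides which group moved. You can fairly say that the effect reproducibly reverses because vehicle traction falls, probably as the sheet closes, while treated traction stays near 160 Pa.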